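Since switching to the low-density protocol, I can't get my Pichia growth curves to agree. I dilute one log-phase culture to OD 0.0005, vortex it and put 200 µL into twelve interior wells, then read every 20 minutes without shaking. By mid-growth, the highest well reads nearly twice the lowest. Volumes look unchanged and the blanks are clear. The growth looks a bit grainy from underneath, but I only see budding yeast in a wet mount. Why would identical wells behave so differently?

That graininess is probably your answer: the cells are growing as microcolonies on the bottom. At low density without shaking, each settled cell keeps its daughters beside it, producing islands instead of an even lawn. The reader samples only a small part of the well, so equal biomass can give very different ODs depending on where the islands and gaps fall. You're still adding thousands of cells per well, so chance differences in number can't explain a twofold spread.

To check, read a plate at mid-growth, pipette each well up and down without making bubbles, and reread immediately. If the wells converge, the problem is optical, even if the mean shifts. If they don't, suspect clumps or settling during dispensing, so dilute in steps and remix the reservoir between additions.

The simplest fix is to start with enough cells to form a continuous lawn, around OD 0.01 (as measured in a cuvette) or higher. Keep the 200 µL, since cells tend to mound in smaller volumes. If you need the low inoculum, try continuous orbital shaking from the start, which also gives Pichia more oxygen, but check that it keeps cells suspended, since it can also gather them into clumps. A brief shake before each read often won't disperse established colonies. If shaking isn't possible, average several read positions per well, or resuspend and read a fresh set of wells at each time point.

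The density you need may differ with your strain and reader, so next time try OD 0.005, 0.01, 0.05 and 0.1, with at least four wells each. Use the lowest that gives both a smooth lawn and overlapping curves.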